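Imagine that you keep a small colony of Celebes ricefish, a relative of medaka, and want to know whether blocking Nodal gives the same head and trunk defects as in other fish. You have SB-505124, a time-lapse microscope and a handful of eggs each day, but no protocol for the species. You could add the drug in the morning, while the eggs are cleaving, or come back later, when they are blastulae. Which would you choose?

Choose the blastulae. Many of you will have picked the morning, because treatment from four cells reproduces the Nodal mutant phenotype in zebrafish. But medaka embryos treated before the blastula stage can disintegrate. We have only scant evidence, all from the Cab strain, and we don't know whether to blame a sensitive age, the amount of drug or the solvent. Your ricefish may or may not share the problem. With so few eggs, a few hours' wait is a cheap precaution.

The broader principle is that what happens when a pathway is lost tends to travel between species better than the dose and timing an embryo will tolerate.

So here is what you do. Tease the eggs apart with forceps, put them in a multiwell plate in their normal rearing medium, and watch for the equivalent of medaka stage 11. Then bring the drug to 7.5 µM, and give siblings solvent alone. That concentration works in medaka and is simply your opening guess here. Photograph them every 5 minutes until late segmentation, because you can't score reliably sooner. For medaka at 28 °C, filming runs from 8 to 45 hours after fertilization, but let your own controls set the clock. Look for absent somites, a severely malformed central nervous system and cyclopia.

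What have you given up? Any signaling before blastula goes ahead, and you can't assume that the later block is total. If that early window becomes your question, test it with four small sibling groups, receiving drug or matched solvent from either four cells or blastula. If the controls die, correct your solvent or handling. If only the early drug group dies, stay with blastula or try less drug. If both drug groups live and show the defects, use whichever time suits you.

Today's question concerns only heads and trunks, so come back later and treat the blastulae.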